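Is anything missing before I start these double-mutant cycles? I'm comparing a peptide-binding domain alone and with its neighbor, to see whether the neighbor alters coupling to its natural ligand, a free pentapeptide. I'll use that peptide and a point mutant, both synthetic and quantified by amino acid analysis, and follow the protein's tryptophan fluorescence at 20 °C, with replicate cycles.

Peptide concentration errors often spoil association rates, but amino acid analysis covers that. A ligand this small also raises the question of what it represents. Couplings reflect the full assembly, so when a tagged fragment substitutes for a larger partner, apparent effects of neighboring domains can fade once more native sequence is included.

That requires something to have been left out or added. Your five residues are the entire natural ligand, and the signal comes from the protein, so you are measuring the complex you care about.

Go ahead with the pentapeptide. Use the same mutations in both constructs, subtract the isolated couplings from the two-domain ones, and interpret differences that clearly exceed their propagated errors.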